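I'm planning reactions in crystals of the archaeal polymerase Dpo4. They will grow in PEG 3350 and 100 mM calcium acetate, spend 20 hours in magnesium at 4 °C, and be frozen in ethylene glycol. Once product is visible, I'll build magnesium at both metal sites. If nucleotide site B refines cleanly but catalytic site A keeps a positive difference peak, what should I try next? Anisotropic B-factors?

Before adding parameters, look at what the model takes for granted, which is that changing the bath changes everything bound inside the crystal. Binding sites need not turn over together, so one can keep its original occupant after another has lost it. Seeing product doesn't close that gap, since product builds up over hours and the map shows what is bound at freezing.

Your crystals start out with calcium ions, which have 18 electrons to magnesium's 10. Any that remain would leave just such a peak. Extra B-factor freedom might hide some of it, and you would then describe a partly calcium-bound site as the magnesium geometry.

Polymerase lambda can keep roughly three-quarters calcium at A after a day in concentrated magnesium, even with B fully exchanged and plenty of product. That behaviour is unexplained and the evidence is limited to one crystal form, so Dpo4 may differ. Still, I would try a mixture first.

Put calcium at 0.7 and magnesium at 0.3 as alternatives, cap their sum at one, and keep their B-factors close to those of the coordinating oxygens. Let B and the product fraction refine independently, then repeat from other starting values. If calcium is responsible, the runs should converge and the peak should flatten. Confirm it by looking for an anomalous peak at A, preferably at a longer wavelength.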